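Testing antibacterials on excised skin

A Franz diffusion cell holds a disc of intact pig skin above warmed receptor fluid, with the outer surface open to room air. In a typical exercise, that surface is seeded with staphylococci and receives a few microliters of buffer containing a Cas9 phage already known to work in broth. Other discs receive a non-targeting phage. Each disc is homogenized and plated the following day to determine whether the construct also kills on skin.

The colonies on these plates come from cells in which a chain of events never finished. The phage must attach and inject its DNA, and the cell must then produce Cas9 and guide RNA before its chromosome is cut. Killing takes hours, whereas a thin liquid film can evaporate in a quarter of an hour, even with fluid beneath the skin. Drying probably stalls expression, so ample adsorption time and hundreds of particles per cell may still yield no detectable killing.

The dose should therefore be delivered in a hydrogel. Select a sterile gel without antimicrobials, and verify that it harms neither phage nor bacteria. Blend about one volume of stock with four of gel, coat the entire seeded surface, and keep it wet for at least the broth killing time, covering every chamber if necessary. Treat non-targeting and gel-only discs identically. Killing is the mean log₁₀ count with non-targeting gel minus that with targeting gel.

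Support for this practice is narrow and comes from mice. Running both phages in buffer alongside shows whether the vehicle matters on excised skin.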